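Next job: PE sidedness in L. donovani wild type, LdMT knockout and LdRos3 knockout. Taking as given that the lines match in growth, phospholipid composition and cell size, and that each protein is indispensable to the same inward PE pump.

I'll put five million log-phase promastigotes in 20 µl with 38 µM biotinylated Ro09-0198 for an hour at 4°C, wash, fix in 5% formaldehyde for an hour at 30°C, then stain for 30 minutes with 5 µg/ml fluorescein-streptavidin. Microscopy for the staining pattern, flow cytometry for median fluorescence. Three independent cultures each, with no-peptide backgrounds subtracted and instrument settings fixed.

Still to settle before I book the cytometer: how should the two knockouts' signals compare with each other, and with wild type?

Losing either indispensable subunit disables the same pump, so PE reaching the outer leaflet should accumulate similarly in both knockouts. That difference develops during growth, and labelling at 4°C largely preserves it while limiting endocytosis and peptide-induced lysis.

The probe measures accessible PE per cell, so more total PE or a larger surface could imitate lost asymmetry. A twofold signal would require roughly a doubling from those sources, which the matched composition and size effectively exclude.

Reagent depletion could instead flatten the difference. The peptide amounts to 760 pmol, or about 90 million molecules per cell. A promastigote has very roughly 100 million outer-leaflet lipids, so even 10% exposed PE leaves about a ninefold excess. Streptavidin has less margin: 5 µg/ml is about 90 nM, supplying roughly one million molecules per cell in 100 µl, or ten million in 1 ml. The surface itself can accommodate only a few million. However, streptavidin detects only peptide that has bound beneath the glycocalyx, survived washing and remained accessible after fixation, probably a small fraction of outer PE. Erasing the contrast would require wild type, with its PE mostly inside, to reach that ceiling too. Compression of the brighter knockout signals is more plausible. Staining in 0.5 to 1 ml and checking one knockout sample at a higher streptavidin concentration would address depletion.

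Warm fixation might rearrange lipids, but free peptide has already been removed, so newly exposed PE should add little signal.

The two knockouts should give similar background-subtracted medians, both clearly above wild type. Microscopy should show stronger peripheral staining in the knockouts and weak staining in wild type. The ranking should hold, although the fluorescence ratio need not equal the ratio of exposed PE.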